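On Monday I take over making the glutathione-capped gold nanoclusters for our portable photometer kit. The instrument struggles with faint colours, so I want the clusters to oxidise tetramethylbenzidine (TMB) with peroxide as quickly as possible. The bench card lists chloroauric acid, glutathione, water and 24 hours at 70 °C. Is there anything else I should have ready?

I need NaOH. The mixture on the card will be at about pH 2, and raising it to 10 before heating makes the resulting clusters around 30 times more active toward TMB, for reasons still unclear. Checking mass or ligand content wouldn't show me what I was missing. For a 1 mL reaction containing 2 mM gold and 3 mM glutathione, I'll include 14 µL of 1 M NaOH. Neutral assay conditions would sacrifice activity, so I'll amend only the synthesis card and keep the kit's TMB buffer acidic.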